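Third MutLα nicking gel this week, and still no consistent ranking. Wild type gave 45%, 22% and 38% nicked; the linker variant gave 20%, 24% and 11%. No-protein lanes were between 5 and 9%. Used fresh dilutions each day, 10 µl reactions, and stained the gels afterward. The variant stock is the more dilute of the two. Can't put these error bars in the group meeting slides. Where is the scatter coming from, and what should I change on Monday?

My best bet is the handling of the MutLα dilutions, with unequal storage buffer adding a bias against the variant. The two proteins don't rise and fall together, which argues against a shared reagent changing from day to day, and your background varies too little to explain the swings.

- Small volumes and losses to plastic come first. Thaw single-use aliquots, spin for 10 minutes in the cold, and dilute in low-binding tubes with 0.1 to 0.2 mg/ml BSA just before use. Move to 20 µl reactions from one master mix, and never pipette less than 2 µl.
- The more dilute variant may bring in more salt and glycerol, and nicking is salt sensitive. Bring both stocks to the same concentration in storage buffer, then treat them identically. Give the no-protein control that buffer too.
- Timing and evaporation could add to it. Stagger starts and stops, use a heated lid, and quench with SDS and EDTA followed by proteinase K.
- Staining matters less, but nicked and supercoiled DNA take up dye differently. Keep staining times fixed and avoid saturated bands.

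On Monday, make three independent dilutions of each protein and run each in duplicate, all on one gel. Load one reaction twice as well. Disagreement between those two lanes implicates the gel or quantification, between duplicates the reaction setup, and between dilutions the protein handling. If everything is tight, you have probably fixed it, but repeat on two more days with new aliquots.

Should the scatter persist, compare both stocks on a Coomassie gel after spinning to check for precipitation, and switch to initial rates from 0, 5, 10, 20 and 40 minute samples, which are sturdier than one endpoint.

For group meeting, show the individual points paired by day, with each day's background subtracted. The variant was lower in two of three runs, so it is fair to say it may be less active but the ranking isn't established.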